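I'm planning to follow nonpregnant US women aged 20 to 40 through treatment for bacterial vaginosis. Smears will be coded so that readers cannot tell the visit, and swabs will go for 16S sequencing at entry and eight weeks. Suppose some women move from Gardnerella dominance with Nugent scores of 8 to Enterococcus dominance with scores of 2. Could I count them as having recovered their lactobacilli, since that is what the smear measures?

Readers hoping for a cure could bias the scores, but your coding deals with that.

What troubles me is using a score to identify a community that its designers did not provide for. An index can separate familiar cases well and still put an unfamiliar one in the same bin as something quite different. Nugent scoring weighs Lactobacillus-like rods against the morphotypes of bacterial vaginosis, and gives cocci no points. You might reason that a community short of lactobacilli must earn about four points, so that a 2 proves their return. You would then overstate recovery.

Communities dominated by Enterococcus or Staphylococcus most often score 0–3, despite that arithmetic. The explanation is untested. Just one to four Lactobacillus-like rods per field give a 2 when the other scored forms are absent, and readers might also take other Gram-positive cells for lactobacilli.

You could therefore conclude that these women's scores fell, but not that Lactobacillus dominance returned or that they are healthy. Report the smear category and the community subtype as separate outcomes. Assign subtypes against fixed reference centroids, keep Enterococcus and Staphylococcus apart from the other low-Lactobacillus groups, and tabulate the blinded scores for each. Have the slides in question re-examined with rods and cocci recorded separately, and list these women as Enterococcus-dominated with a low score.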